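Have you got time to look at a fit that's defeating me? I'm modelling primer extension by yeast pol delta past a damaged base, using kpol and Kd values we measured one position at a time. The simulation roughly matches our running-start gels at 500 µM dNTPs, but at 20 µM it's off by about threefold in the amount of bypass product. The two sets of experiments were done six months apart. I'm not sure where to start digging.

I'd look first at polymerase dissociation. At 500 µM dNTPs, insertion competes relatively well with falling off, but at 20 µM the enzyme waits longer at the lesion. A model containing only kpol and Kd will therefore overpredict bypass. The chance of advancing per encounter is kobs/(kobs + koff), so modest errors at insertion and extension easily multiply to threefold.

Add dissociation and rebinding at those positions and see whether one set of off-rates fits both concentrations. If your enzyme has its exonuclease, include excision too, since it competes in the same way. You can measure koff by adding excess unlabelled DNA to the preformed complex, then dNTPs after varying delays.

If the model instead underpredicts bypass, suspect an overestimated Kd, or a route that needs several dNTPs present, such as slippage. Kd errors hide near saturation and show fully at 20 µM. Compare every band with the simulation, because the first position that diverges tells you which step to remeasure.

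To test the six-month gap, repeat one single-position measurement alongside the running start at both concentrations, using the same enzyme, fresh dNTPs and matched free magnesium. Four dNTPs at 500 µM each bind about 2 mM magnesium, which is easy to overlook. If the old constants reproduce but still fail, fit the running-start time courses globally, using them as starting values.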